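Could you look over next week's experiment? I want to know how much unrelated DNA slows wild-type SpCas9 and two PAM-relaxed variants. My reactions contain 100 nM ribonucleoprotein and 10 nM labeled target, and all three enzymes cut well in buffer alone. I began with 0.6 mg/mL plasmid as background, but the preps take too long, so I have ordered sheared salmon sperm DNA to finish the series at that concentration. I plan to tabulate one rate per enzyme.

Treat the salmon DNA as a new experiment, because it can inhibit far more than the same mass of plasmid. At your dose, expect wild-type to rise quickly but cut only around a fifth of the target in that phase. Both variants may give nothing, leaving you no rates to compare.

First, estimate active enzyme from the endpoint of an equimolar enzyme and target reaction. Then, most importantly, test each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Mix it with target before adding ribonucleoprotein, and sample from seconds to two hours. Choose a dose where all three enzymes give product. If a trace is flat, reduce the DNA before waiting longer.

Fit the fraction of total target cut to one or two exponentials with free amplitudes, and tabulate amplitudes beside rates. Scaling to the endpoint would erase much of the wild-type inhibition. List flat traces as detection limits.

The mechanism is unsettled, so repeat with another guide and check target occupancy by gel shift with inactive Cas9.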